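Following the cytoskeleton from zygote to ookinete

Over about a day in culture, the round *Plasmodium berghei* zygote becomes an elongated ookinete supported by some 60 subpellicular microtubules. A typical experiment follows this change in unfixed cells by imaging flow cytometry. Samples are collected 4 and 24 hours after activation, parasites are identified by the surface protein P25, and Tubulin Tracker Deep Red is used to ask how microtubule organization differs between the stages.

Most workers would stain both samples directly and expect brighter ookinetes. However, while zygotes show a focus, intact ookinetes stay nearly dark, apparently because the dye cannot enter. Treat the 24-hour sample with 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and then stain at 1:2000 for 45 minutes at room temperature. Only some ookinetes will reveal their peripheral array, so report the labeled fraction and compare stages by pattern. Support for this approach is limited and varies between laboratories. Verify it against an untreated aliquot of your own culture.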